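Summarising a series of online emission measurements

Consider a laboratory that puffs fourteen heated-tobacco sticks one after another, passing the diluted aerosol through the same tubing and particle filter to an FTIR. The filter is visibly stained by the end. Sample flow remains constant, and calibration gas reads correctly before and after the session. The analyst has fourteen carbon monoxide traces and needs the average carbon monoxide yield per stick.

A used sampling path matters when its deposits absorb the analyte. Nicotine can be retained this way, reading progressively lower and later, which justifies keeping only the initial sticks. Here the analyte is carbon monoxide, which condensate does not appreciably retain, and flow has held steady.

The standard treatment therefore applies. Integrate each stick's mass concentration above background over time, and multiply by total diluted flow, expressed at the same temperature and pressure. Report the mean and standard deviation of all fourteen yields. The stain gives no reason to exclude any.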